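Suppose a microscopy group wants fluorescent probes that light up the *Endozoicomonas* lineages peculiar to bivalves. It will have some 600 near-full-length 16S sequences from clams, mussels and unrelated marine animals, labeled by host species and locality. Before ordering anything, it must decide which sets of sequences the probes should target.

The procedure follows from how a target set comes to exist.

Each sequence is read from one gene copy, and an *Endozoicomonas* genome can carry divergent copies. A mixed alignment could therefore group copies instead of organisms. Hence classify all sequences by type, keep the dominant one, and realign. This is a precaution whose benefit has not been demonstrated.

Next, branches are inferred from those sequences, so they depend on the method. With hundreds of sequences of just one type, likelihood, parsimony and Bayesian trees still differ pairwise on about two-thirds of their splits, for unknown reasons. A probe designed from one tree may thus target a group that the others don't contain.

Let L, P and B be the sets of clades in the three trees, built from the same alignment and rooted alike. The clades independent of that choice are C = L ∩ P ∩ B, the strict consensus. Expect C to be small but to include several host-specific clades.

Design probes only for members of C that come exclusively from bivalves and span several species and localities. Leave collapsed groups off the order as unresolved.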